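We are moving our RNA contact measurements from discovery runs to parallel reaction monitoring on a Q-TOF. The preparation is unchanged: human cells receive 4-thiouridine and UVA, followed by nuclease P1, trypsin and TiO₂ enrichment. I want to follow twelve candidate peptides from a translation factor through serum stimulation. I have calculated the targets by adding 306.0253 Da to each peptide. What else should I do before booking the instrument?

Give every peptide a second target at +385.9916 Da. This is 4-thio-UMP minus H₂S with an additional HPO₃. Although P1 cuts to 5′-monophosphates, the doubly phosphorylated nucleotide can be the main adduct from your preparation. A narrow isolation window around your present target excludes it, and reanalysis cannot restore spectra you never acquired.

For neutral peptide mass M and charge z, calculate m/z = (M + 385.9916 + 1.00728z)/z. Include versions with up to at least two missed cleavages, as most crosslinked peptides are incompletely cut.

Before fixing the schedule, run a pooled sample in discovery mode and search both masses alongside dinucleotides. The diphosphate's lead has not been established across organisms or instruments, so let that run decide the final targets. Extract fragments with the intact adduct, phosphate losses, the base alone (+94.0167 Da) and no remnant.

Serum also stimulates protein phosphorylation, and a phosphopeptide with your original adduct has an identical mass. Seek several fragments excluding phosphate on serine, threonine and tyrosine. Finally, check that the signal withstands lambda phosphatase under conditions that strip ordinary phosphopeptides, as a nucleotide phosphate should.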